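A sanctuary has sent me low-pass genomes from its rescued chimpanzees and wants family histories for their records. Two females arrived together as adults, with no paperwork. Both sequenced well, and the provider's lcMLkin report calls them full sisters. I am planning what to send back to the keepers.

A mother and daughter share one inherited copy all along the autosomes, whereas sisters share zero, one or two in long blocks. lcMLkin's genome-wide estimates discard that layout and can confuse the two even with plentiful SNPs. Before recording any generations, I'll plot single-read mismatch in windows, divided by the average for unrelated animals of the same subspecies. A steady 0.75 supports motherhood, and plateaus at 0.5, 0.75 and 1 support sisterhood. I'll name the relationship only if identical-by-descent segments agree, covering nearly everything or about three quarters respectively.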